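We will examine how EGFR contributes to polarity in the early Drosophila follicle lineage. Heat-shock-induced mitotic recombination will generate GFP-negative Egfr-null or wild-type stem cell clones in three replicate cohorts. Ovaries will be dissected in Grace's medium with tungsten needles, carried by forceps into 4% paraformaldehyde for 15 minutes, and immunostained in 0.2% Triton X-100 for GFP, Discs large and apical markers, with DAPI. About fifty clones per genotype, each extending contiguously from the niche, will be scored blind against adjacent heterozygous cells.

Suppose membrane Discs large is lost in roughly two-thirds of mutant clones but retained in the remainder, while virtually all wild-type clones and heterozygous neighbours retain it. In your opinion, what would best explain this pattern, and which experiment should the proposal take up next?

Mitotic recombination gives a stem cell two mutant copies of Egfr while removing GFP, so its descendants form an unlabelled patch running out from the niche. Discs large marks their lateral membranes, and adjacent heterozygous cells provide a staining control within the same tissue.

Cells torn during dissection can also lose both GFP and Discs large, mimicking a mutant clone. To account for this result, however, damage would have to trace contiguous lineages from the niche in about 33 of 50 mutant cases while sparing virtually all identically handled, blindly scored controls. That is not a credible explanation.

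The pattern is best explained by a cell-autonomous requirement for EGFR in establishing or maintaining polarity in the early follicle lineage. The third of clones that retain Discs large indicate incomplete penetrance. Differences in clone age or partial compensation by other polarity cues could contribute, although these data do not distinguish between them. The apical markers will show whether the defect extends beyond the lateral domain.

The proposal should next ask whether EGFR acts through the Ras–MAPK pathway. I would stain for diphosphorylated ERK in wild-type and mutant stem cells, then use MARCM to express activated Ras or Raf in Egfr-null clones, alongside null-only and activator-only clones of the same age. Restoration of membrane Discs large would place that pathway downstream of EGFR in polarity, whereas restored ERK activity without rescue would point to another branch.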